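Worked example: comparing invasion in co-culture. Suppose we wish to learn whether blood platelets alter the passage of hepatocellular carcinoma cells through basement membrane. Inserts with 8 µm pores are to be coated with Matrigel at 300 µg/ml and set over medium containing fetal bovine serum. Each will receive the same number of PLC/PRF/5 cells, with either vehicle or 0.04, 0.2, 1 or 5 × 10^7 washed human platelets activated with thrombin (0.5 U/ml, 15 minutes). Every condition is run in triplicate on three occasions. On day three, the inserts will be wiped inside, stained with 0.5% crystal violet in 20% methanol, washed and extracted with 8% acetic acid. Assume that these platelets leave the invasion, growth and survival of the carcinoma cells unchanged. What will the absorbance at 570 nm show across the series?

Crystal violet stains whatever cellular material remains after wiping and washing. Matrigel seals the pores, so the signal normally comes from cells that have digested their way through and attached underneath.

Platelets also take up the dye and are small enough to fit through an open 8 µm pore. Could they add a signal of their own? At the top dose they far outweigh the carcinoma cells, but to be measured they would have to cross the coating or escape the swab. Thrombin-activated platelets clump and adhere to the matrix on which they settle, and they have little capacity to tunnel through it. They therefore stay on the upper face and are wiped away with the Matrigel. Stragglers following a carcinoma cell through should add little, since it takes roughly a hundred platelets or more to match the stainable material of one such cell.

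With invasion, growth and survival unchanged, the same number of carcinoma cells will occupy each underside. The absorbance at 570 nm should be essentially flat across the series, with every dose giving a ratio to vehicle near 1, within replicate scatter.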